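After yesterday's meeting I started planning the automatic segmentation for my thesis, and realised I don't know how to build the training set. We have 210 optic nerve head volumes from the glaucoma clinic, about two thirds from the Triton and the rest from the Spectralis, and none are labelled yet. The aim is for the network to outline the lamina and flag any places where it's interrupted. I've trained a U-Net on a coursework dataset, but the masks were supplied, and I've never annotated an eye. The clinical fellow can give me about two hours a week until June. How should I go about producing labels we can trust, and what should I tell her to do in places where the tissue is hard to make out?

Have the fellow define the rules and correct your tracings on a small subset, and where she can't see the tissue, have her mark it "ungradable" rather than guess. Exclude those pixels from the loss, or the network will learn that shadows are defects.

- Start with two sessions labelling together, and write a short illustrated protocol. Trace the anterior laminar surface, since the posterior border is often invisible. Use separate labels for visible lamina, definite defect, possible defect and ungradable.
- Define a defect in advance. A common criterion is at least 100 µm wide and 30 µm deep, on two adjacent slices. She should check the en face view for vessels and look for signal beneath the gap. Darkness continuing down from a vessel or thick rim is ungradable.
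- Keep thin slits at the scleral wall as "possible". Most are probably real, but on conventional OCT, scleral birefringence can darken intact tissue there, even across slices, en face and on repeat scans. Upgrade them if they persist on polarisation-independent imaging, which needs polarisation-diversity detection (swept source doesn't imply this).
- Split by patient before training, reserving about 30 volumes for testing, with both devices and enough defects represented. These need labelling without model suggestions.
- Trace 8 to 12 slices in each of about 30 training volumes, adding slices through suspected defects. 3D Slicer or ITK-SNAP will do. Time the first five volumes, then budget her hours, protecting the test set first.
- Train a 2D U-Net or nnU-Net at a common pixel spacing, then correct its predictions on further volumes, bringing her the difficult ones.
- Have her regrade about 30 slices blind a month later, ideally alongside a second clinician. Their agreement gives you a realistic performance target.

Report surface error in microns, defect sensitivity and false positives per eye, separately for each device. Count marginal gaps separately from central holes, and check that your conclusions survive reclassifying some as artefact. Check now whether the Spectralis scans used enhanced depth imaging and are spaced closely enough to catch small defects.

If definite defects prove too rare to learn, segment the surface and flag gaps within gradable regions for her review. That is still a sound thesis.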